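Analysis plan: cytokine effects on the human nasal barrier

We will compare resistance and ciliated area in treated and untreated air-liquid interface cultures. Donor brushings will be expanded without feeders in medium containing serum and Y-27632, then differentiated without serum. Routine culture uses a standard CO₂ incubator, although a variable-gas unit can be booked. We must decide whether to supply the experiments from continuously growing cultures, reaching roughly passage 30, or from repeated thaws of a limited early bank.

The choice will rest on differentiation at the intended passage, because doubling time and basal markers do not establish that capacity. In pig lower-airway cells, prolonged feeder-free growth with Y-27632 at ambient oxygen can leave both measures normal while the differentiated layers fall apart. The cause is unresolved. Pig cells expanded at 2% O₂ remain intact, but neither outcome can be assumed for human nasal cells. A similar failure here could be mistaken for cytokine damage.

Each donor's cells will therefore be divided at isolation between 2% and ambient oxygen, with other conditions matched and early vials reserved. Late cells from both conditions and early cells from that donor will be differentiated at ambient oxygen, with and without 10 µM Y-27632. These untreated cultures will be scored for resistance and detachment over 21 days, and for cilia and mucins at the end.

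If early and late cultures all fail, we will revise the differentiation procedure. We will adopt continuous culture only under a condition whose late cells pass, preferring ambient oxygen if both do. If only early cultures pass, we will use repeated thaws.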